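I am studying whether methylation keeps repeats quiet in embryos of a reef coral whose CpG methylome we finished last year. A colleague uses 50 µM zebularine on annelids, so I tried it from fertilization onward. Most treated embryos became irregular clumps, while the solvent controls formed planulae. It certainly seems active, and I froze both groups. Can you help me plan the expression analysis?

Sequencing those clumps now could pass off toxicity as a response to demethylation. Analogs tolerated by one invertebrate can poison another while barely lowering methylation, as zebularine does in Nematostella. At the next spawning, compare solvent, a zebularine series extending down to 10 µM, and other inhibitors, especially GSK-3484862 at 5 µM. It strongly demethylates Nematostella without visible harm, but needs checking in your coral. Run shallow enzymatic methyl sequencing on at least three crosses. Select the lowest dose giving repeatable loss with gastrulation and patterning intact, and size your experiment for that possibly modest loss.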